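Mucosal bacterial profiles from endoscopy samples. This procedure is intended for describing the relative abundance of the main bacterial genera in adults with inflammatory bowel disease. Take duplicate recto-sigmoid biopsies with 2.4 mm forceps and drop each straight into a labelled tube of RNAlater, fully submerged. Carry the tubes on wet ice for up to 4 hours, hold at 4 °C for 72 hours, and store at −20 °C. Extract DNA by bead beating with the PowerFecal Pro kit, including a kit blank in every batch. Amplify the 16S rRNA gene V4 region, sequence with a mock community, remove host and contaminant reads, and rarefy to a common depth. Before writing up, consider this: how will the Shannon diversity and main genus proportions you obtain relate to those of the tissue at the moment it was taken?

The main question is whether the community can change during the three days before freezing. To distort the main genus proportions, some organisms would need to complete at least a doubling or two, or lose a large share of their DNA relative to the others. RNAlater is a concentrated salt solution that arrests growth and suppresses nucleases, and it penetrates a biopsy from 2.4 mm forceps quickly. The tissue is also submerged at once and kept on ice, where gut bacteria, including the Enterobacteriaceae that bloom in unpreserved samples, barely divide. Appreciable growth is therefore very unlikely.

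Degradation is similarly limited. DNA is stable for far longer than 72 hours in cold RNAlater, and the V4 target is only about 250 bases long, so even moderate fragmentation would leave it amplifiable. Refrigeration before storage at −20 °C is the normal way to use this preservative.

A separate concern is that biopsies contain much host DNA and relatively few bacteria, allowing reagent contaminants and off-target reads to contribute. These would need to make up a sizeable fraction of the retained reads to displace the dominant genera. Colonic mucosa usually provides enough bacterial template to prevent that, and the blanks and read filtering address the occasional poor sample. Any remaining effect should fall mostly on rare taxa, which contribute little to Shannon diversity.

The Shannon diversity and main genus proportions should therefore closely reflect the tissue at collection, and match what immediate freezing would have given to within roughly the variation between neighbouring biopsies. They remain subject to the usual extraction, primer and 16S copy number biases, which the mock community helps to gauge, but the holding steps should add no material shift. The procedure is suitable as written.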